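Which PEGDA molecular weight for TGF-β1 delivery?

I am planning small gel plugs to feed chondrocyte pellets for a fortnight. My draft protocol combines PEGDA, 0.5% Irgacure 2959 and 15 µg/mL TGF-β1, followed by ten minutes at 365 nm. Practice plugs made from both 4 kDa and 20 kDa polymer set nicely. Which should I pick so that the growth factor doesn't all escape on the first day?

Your larger risk is that hardly any detectable TGF-β1 comes out of either. Illuminated initiator can wipe out its ELISA signal, probably through radical damage or tethering, and a looser mesh will not rescue that. A rehearsal with concentrated model protein would conceal the loss.

Make the plugs first and load them later. Cure 10% 4 kDa PEGDA with your initiator and 5% 3-sulfopropyl acrylate potassium salt (SPAK), excluding oxygen. This anionic monomer holds back positively charged proteins. Give each 100 µL plug five days in 5 mL PBS at 37 °C, sterilise it and rinse three times. Then incubate it in 500 µL of TGF-β1, initially 2 µg/mL, for 24 hours at 37 °C.

Uptake is what you offered minus what remains in the soak and rinses, corrected using a tube without gel. Tune dose through the soak concentration and duration through SPAK.

Prolonged delivery this way is established only for IL-4 in vitro. Follow your own release by ELISA, and test late samples on cells beside equally concentrated fresh TGF-β1.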